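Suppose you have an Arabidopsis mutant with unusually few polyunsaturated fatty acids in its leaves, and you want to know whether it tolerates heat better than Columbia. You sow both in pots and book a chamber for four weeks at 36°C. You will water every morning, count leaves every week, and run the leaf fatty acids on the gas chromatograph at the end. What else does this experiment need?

It needs at least 80% relative humidity for all four weeks. You might expect wet soil and transpiration to protect the plants, but hot air can probably pull water from a seedling faster than its roots replace it.

We express that pull as vapor pressure deficit, in kilopascals: 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), with T in Celsius and RH in percent. At 60% humidity, going from 22°C to 36°C takes you from 1.1 to 2.4. Raise the humidity to 80%, and you are back at 1.2.

In humid air, even wild type can make leaves for about a month at 36°C, although it will be sterile. In ordinary chamber air, both genotypes may stall, and you could put their limits perhaps four degrees too low.

So start your seedlings for seven days at 17°C, verify the hot chamber with a logger at leaf height, and give your controls a similar deficit. The 80% figure rests on one laboratory's experience, so pilot it. If either genotype fails, compare humidities at that temperature before you blame its genes.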